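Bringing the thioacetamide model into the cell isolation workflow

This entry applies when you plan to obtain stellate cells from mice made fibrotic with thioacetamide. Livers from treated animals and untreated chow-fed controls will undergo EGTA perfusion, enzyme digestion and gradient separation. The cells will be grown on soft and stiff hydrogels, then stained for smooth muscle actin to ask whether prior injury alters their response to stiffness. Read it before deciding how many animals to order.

Order enough for a contamination pilot before changing any buffers. Success with healthy mice is insufficient assurance: in the dietary CDAHFD fibrosis model, antibiotic-free preparations consistently contain bacteria while chow preparations stay clean. This is known in male C57BL/6 mice at one facility. The route of entry is unsettled, and thioacetamide needs its own check.

1. Schedule antibiotic-free isolations from several treated and control mice, since drugs would hide the growth you are looking for.
2. Filter-sterilize the enzymes and sterilize the line to limit what you introduce.
3. Aseptically ligate and remove a small lobe before perfusion, so that it never meets the perfusion reagents.
4. Plate lobe homogenate, enzyme buffer from the tubing outlet and a saline handling blank on blood agar. Liver 16S qPCR is no substitute, as it also detects dead bacteria.
5. Grow the final cells for seven days without antibiotics, inspecting them microscopically, to give sparse bacteria time to appear.
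6. Read the blank first, and repeat the pilot if it grows, because handling may have affected the other plates. Colonies from the buffer implicate reagents or tubing, so resterilize and repeat.
7. Adopt antibiotics if liver growth is well above control levels, which indicates live bacteria in the tissue. Adopt them also if only the cells are contaminated, although that leaves the source unidentified.
8. Where antibiotics are indicated, keep the EGTA plain and add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to digestion, wash, gradient and any staining or sorting buffers. This reduces contamination in CDAHFD work, though the need for it in each buffer is unproven.
9. Match any additions in controls, as the drugs might affect the cells. Inspect final suspensions and check cultures daily for surviving bacteria.
10. If every pilot plate and culture stays clean, proceed without antibiotics, keep exactly the same precautions and continue monitoring.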